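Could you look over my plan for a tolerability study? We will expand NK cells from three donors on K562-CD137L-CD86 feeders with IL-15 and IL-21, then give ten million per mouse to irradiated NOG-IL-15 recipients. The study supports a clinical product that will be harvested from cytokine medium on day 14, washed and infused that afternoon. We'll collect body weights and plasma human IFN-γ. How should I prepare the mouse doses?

Most people would simply copy the clinical process, and here that is right. Cells expanded this way and taken directly from cytokines cause weight loss in NOG-IL-15 mice at 24–48 hours, which is why research transfers normally call for a wash and 2–4 days of cytokine-free rest. Your patients, however, will receive unrested cells. Resting lowers activation and IFN-γ, so you would be assessing a different product and could hide an effect you need to report.

Plan for an early drop that is usually transient but can be drastic with some donors. Use 0.9 Gy four days before dosing, and include identically irradiated vehicle recipients to show the contribution of conditioning and handling. Weigh before injection and daily for at least three days, with staff available to apply your approved humane endpoints. Report weights and IFN-γ separately for each donor.

Keep IL-15 and IL-21 in the cultures through day 14, wash exactly as manufacturing will, and inject that afternoon.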